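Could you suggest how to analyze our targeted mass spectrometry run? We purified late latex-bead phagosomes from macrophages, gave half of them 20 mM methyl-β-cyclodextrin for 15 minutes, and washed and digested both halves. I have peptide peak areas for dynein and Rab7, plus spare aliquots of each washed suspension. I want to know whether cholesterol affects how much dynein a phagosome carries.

The usual choice, dividing dynein by Rab7, fails because cholesterol extraction removes about half the Rab7. Dynein stays bound, so the ratio falsely doubles: 1/0.5 = 2. Flotillin drops similarly.

Instead, count beads in your spare aliquots using optical density at 600 nm and a bead standard curve. Divide each protein's peak area by the number of beads digested, then compare treated with control. Peak areas cannot reveal declustering, which can accompany failed transport with every motor still attached. Findings differ between laboratories, so confirm retention by immunostaining individual phagosomes.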